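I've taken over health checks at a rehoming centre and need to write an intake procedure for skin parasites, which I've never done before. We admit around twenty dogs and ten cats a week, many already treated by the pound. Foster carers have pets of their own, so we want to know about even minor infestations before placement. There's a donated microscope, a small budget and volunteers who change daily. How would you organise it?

I'd give every animal a five-minute flea combing on arrival. Scatter half the debris on white blotting paper, add three drops of water, dry for ten minutes, tap clean and look for red-brown halos. Check for ticks, lice, bald patches and dark ear wax too.

Give volunteers a photo checklist recording findings and the pound's product and date. Have one trained person examine the other half, ear wax and scrapes or plucks from lesions in liquid paraffin at 40 to 100 times. Count flea dirt found either way. If time is short, keep the paper test, as microscopy misses more traces in dogs. Isolate suspected mange or ringworm for the vet.

Negatives can't exclude fleas, so treat everyone without documented current cover under a vet-agreed protocol, never using permethrin on cats. Comb out old dirt so a recheck before placement means something. Clean combs between animals, wash bedding at 60°C and ask fosterers to keep their pets treated.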